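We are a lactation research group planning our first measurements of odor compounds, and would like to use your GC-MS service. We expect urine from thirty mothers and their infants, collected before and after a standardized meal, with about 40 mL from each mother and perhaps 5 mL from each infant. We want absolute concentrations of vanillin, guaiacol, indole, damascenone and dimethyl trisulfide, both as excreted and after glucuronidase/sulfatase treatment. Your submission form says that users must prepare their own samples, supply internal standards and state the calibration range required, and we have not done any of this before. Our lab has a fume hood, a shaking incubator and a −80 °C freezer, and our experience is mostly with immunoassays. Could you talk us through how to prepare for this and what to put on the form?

Start with a pilot on spare adult and infant urine, and ask us to agree the extraction first. I'd use headspace SPME for such small volumes, though vanillin may need solvent extraction.

Freeze 1 mL aliquots promptly at −80 °C in PTFE-capped glass. Include collection-bag blanks and avoid scented wipes.

Buy unlabeled and isotope-labeled versions of all five compounds, adding the labeled ones before treatment. Digest one aliquot sealed overnight at 37 °C, pH 5, with Helix pomatia enzyme (about 2,000 glucuronidase units/mL), alongside enzyme blanks. Keep its untreated partner frozen.

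Make separate labeled mixes matching untreated and treated pilot levels. Digestion can raise indole and guaiacol several hundredfold and the others ten- to thirtyfold, even damascenone and dimethyl trisulfide, which lack obvious conjugation sites. Infants may differ.

On the form, list your standards and 240 analyses, plus controls. Request these provisional ranges in µg/L, pending the pilot:

- Damascenone: 0.002 to 1 untreated, 0.05 to 10 treated
- Dimethyl trisulfide: 0.01 to 10 untreated, 0.5 to 50 treated
- Others: 0.02 to 20 untreated, 1 to 2,000 treated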